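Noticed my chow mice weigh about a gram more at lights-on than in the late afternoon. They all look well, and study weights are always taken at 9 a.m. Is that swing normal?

Yes, that is normal. Mice do most of their eating and drinking in the dark, so they are heaviest around lights-on and lightest in the late afternoon. A gram is about 3 to 4% of an adult's weight, and is mostly gut contents and water.

Your fixed 9 a.m. weighing already controls for this, so carry on. Just take terminal weights at that time too, keep fasted weights separate, and check that 9 a.m. stays the same interval after lights-on when the clocks change.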